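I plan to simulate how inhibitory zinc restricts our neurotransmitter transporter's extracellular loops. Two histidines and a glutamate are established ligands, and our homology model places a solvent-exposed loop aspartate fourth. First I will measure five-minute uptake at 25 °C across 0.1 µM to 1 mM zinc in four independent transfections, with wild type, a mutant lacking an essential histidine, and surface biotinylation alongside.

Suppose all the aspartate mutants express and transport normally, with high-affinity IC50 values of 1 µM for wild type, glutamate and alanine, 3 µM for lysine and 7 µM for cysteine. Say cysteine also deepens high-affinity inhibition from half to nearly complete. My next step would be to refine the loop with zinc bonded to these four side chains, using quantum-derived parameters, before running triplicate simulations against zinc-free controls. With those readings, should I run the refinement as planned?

Normal expression and transport make it unlikely that misfolding or poor trafficking explains your mutants' behaviour. Your wide concentration range and histidine mutant should also separate the high-affinity site from weaker inhibition elsewhere, so I would take these IC50 values seriously.

The most telling is alanine. It removes the carboxylate and offers nothing to coordinate zinc, yet the IC50 stays at 1 µM. Losing a ligand should usually weaken binding appreciably. Glutamate's unchanged value would look like a successful conservative replacement only if alanine had failed. Could the assay be unable to register a loss? An IC50 is not a binding constant, but yours does move with lysine and cysteine. Water or another side chain might compensate in the alanine mutant, though that would still leave the aspartate dispensable for inhibition.

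Those two shifts do little to rescue the assignment. Lysine could weaken binding threefold simply by placing a positive charge nearby. Cysteine weakens potency while deepening inhibition, which might mean that its thiol joins an altered site, or that the substitution changes the transporter's conformational balance. Both results fit a residue near the site, without showing that the native aspartate touches zinc, though labs' results differ on whether positions with this mutant pattern contact the metal.

That matters because a bonded model cannot let go of a wrong ligand. Your zinc simulations would have the loop tied to the other three residues, while the zinc-free runs would leave it loose. You would almost certainly find that zinc restricts the loop, in all three replicates, because of a bond you supplied. Quantum-derived parameters would describe that assumed bond more accurately without testing whether it exists.

With those readings, I would not run the four-ligand refinement. I am confident the bond is unsupported, although occasional contact remains possible. Refine with only the two histidines and the established glutamate bonded, let water complete the coordination, and leave the aspartate free. Start the replicates from different loop conformations, matched in the zinc-free runs, so that the homology model's placement does not decide the outcome.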